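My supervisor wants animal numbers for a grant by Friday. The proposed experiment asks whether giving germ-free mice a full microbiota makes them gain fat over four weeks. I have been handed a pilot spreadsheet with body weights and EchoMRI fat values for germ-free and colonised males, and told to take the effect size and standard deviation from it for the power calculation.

Both inputs worry me. The huge germ-free caecum can be read partly as fat, contributing anywhere up to roughly half the value, and colonisation shrinks it. Real fat gain could therefore be masked, while the erratic error distorts the standard deviation. More mice would not remove that bias.

Caecum-free body weights would leave those fat values wrong. Nor will I propose rescanning after caecum removal, which can push normally colonised animals' readings upwards.

I will power the experiment on dissected depot mass. That means finding depot weights in our records, or budgeting a small pilot, to get a standard deviation for the smallest difference we care about.

The grant needs two people at each cull. One weighs the mouse and takes out and weighs the full caecum. The other, unaware of group or caecal size, weighs interscapular brown, inguinal and visceral fat using set landmarks. We will compare grams, adjusting for live lean mass.

Support for the scanning artefact is still narrow, so I will also plot our scans against summed depots by group.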